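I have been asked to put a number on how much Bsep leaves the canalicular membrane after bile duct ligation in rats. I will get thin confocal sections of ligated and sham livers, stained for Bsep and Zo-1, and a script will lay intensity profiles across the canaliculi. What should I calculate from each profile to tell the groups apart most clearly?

My instinct is to divide the signal inside the canaliculus by the total, but that fraction separates these groups poorly. Center/cytoplasm does register the change, and center/junction misses it. The sharpest separation comes from comparing Bsep at the junctions with the adjacent cytoplasm, so I can drop the middle altogether.

I need good profiles first, judged on Zo-1 alone. They should cross straight, unbranched canaliculi at right angles and show two similar peaks, a deep valley and flat tails. I will rank those that pass, weighting symmetry and valley depth equally, and retain the top 20–30 per image. I must not skip the ranking, since without it even two shams can appear to differ.

Then I will add up Bsep from both sides in three zones. M covers 0.5 µm on each Zo-1 peak, N covers 0.5 µm of cytoplasm near the membrane, and F covers 1 µm farther in. Internalization lowers M/(N + F).

Had the lines been drawn by hand, I would choose whole-profile variance. These come from a script, so I will report M/(N + F).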